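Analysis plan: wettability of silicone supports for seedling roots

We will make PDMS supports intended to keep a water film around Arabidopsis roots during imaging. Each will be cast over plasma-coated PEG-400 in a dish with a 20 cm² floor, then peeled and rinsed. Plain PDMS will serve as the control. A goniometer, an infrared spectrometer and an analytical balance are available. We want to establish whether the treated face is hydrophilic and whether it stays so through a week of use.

PEG depth will be controlled and recorded before any contact angle is interpreted. Simply covering the floor is inadequate, because even 0.2 mL gives 100 μm here. Past approximately 50 μm, the skin does not close or withstand casting, and we could wrongly conclude that the coating is hydrophobic when it is missing. The probable cause is that its folds cannot reach the floor for support.

1. Each empty dish will be activated with Ar/O2 plasma and weighed.
2. We will add 2 g of PEG, turn the opening downward at about 35°, and drain under vacuum, initially for 60 minutes.
3. We will reweigh and compute depth in micrometres as 10,000 × m/(ρA), with m the residual grams, ρ equal to 1.123 g/cm³ and A equal to 20 cm². Visible liquid on the walls will be noted because it biases the value upward.
4. Dishes will proceed only at 20–30 μm, or about 45–67 mg. Draining time will be adjusted to meet this criterion.
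5. Accepted dishes will receive argon plasma, about 200 nm of ethylene plasma polymer and a final argon treatment. This gives better uniformity than Ar/O2 alone.
6. We will cast over closed, matte skins. Clear or partly cloudy dishes will be logged as preparation failures, and their replacements will drain longer.
7. Each rinsed support will be measured at five positions and reported with its depth, counting the dish as the replicate. Infrared bands near 2860 and 3100–3650 cm⁻¹ will be used to check for PEG.
8. Angles of 0–20° will count as success. Values near 115° will prompt a review of depth before any plasma adjustment.
9. Measurements will be repeated after seven days under imaging conditions. Supports will be made fresh, since wetting weakens over months.

The depth window rests on narrow evidence. If accepted dishes fail, we will run a depth series beginning below half our measured wrinkle height.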